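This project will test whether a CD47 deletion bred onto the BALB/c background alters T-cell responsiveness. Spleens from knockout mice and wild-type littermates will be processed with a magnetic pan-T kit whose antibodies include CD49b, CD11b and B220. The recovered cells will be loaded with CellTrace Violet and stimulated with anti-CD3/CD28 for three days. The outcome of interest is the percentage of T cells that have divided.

**Rationale.** Immature NK cells lacking the three depletion markers pass through this isolation. They are more plentiful without CD47 and divide in stimulated cultures, particularly knockout cultures, so total dye dilution could misrepresent T cells. Evidence is limited to C57BL/6 mice, and we will measure carryover directly.

**Panel.** The usual stain is CD3, CD4, CD8 and NK1.1. Because BALB/c cells do not stain for NK1.1, we will substitute NKp46 and CD122, with Fc block and a viability dye. Whole spleen will set the gates.

**Input.** Before labeling, we will report each mouse's CD3+ purity, CD4 and CD8 subsets, and CD3−CD4−CD8− cells bearing NKp46 or CD122, all as percentages of live singlets. Cells plated will equal the target T-cell number divided by the CD3+ fraction.

**Primary endpoint.** We will restain both genotypes at harvest and compare division within NKp46-negative CD4+ and CD8+ cells. We will neither require bright CD3, which falls on activation, nor exclude CD122+ cells, which include activated T cells.

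**Sensitivity analysis.** Ungated results will be reported alongside. If carryover differs, we will repeat with sorted CD4+ and CD8+ cells from both groups, since gating cannot undo effects on neighboring cells.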